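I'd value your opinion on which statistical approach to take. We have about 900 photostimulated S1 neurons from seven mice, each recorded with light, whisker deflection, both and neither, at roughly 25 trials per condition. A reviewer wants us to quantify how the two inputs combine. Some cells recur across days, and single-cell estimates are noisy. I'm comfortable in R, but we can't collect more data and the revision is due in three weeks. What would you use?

I'd use a linear mixed model with a light by whisker interaction. That term estimates both minus light minus whisker plus neither, so it directly measures departure from additivity, and pooling handles the noisy cells.

1. Average trials for each cell, session and condition, using one fixed response window. Keep ΔF/F untransformed, since taking logs changes what additive means.
2. Code light and whisker as 0/1, keep cell IDs consistent across days, and make cell and session IDs unique across mice.
3. In lmerTest, fit `response ~ light*whisker + (light*whisker || mouse) + (light*whisker || session) + (light*whisker || cell) + (1 | cell:session)`. If it struggles, drop negligible variance terms, but retain the mouse interaction slope.
4. Report the interaction with a 95% interval using Satterthwaite degrees of freedom, alongside both single-input responses for scale.
5. Plot the same contrast for each mouse and run a one-sample t-test on those seven values. This is also a defensible fallback.
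6. Add `light*whisker*score`, scoring responsiveness as whisker versus blank ROC area on held-out trials, and report the interaction at low and high scores. In layer 2/3, well-driven cells can sum about linearly while inhibition pulls the rest below the sum, which one average would hide.

Select responsive cells using independent trials, or selection noise can manufacture sublinearity. Use brms if the reviewer specifically wants single-cell estimates with intervals. To claim additivity, show that the interval lies within a justified equivalence margin. Describe the result as summation of calcium responses, since the indicator is itself nonlinear.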